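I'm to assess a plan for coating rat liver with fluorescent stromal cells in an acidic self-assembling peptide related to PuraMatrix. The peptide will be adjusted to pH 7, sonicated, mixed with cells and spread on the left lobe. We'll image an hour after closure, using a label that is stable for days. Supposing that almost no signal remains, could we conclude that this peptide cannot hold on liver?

Fading would be most people's first thought, but this label far outlasts the experiment.

I'm more interested in the order of events, since the carrier may assemble before meeting tissue. Something that sets early and is then fragmented probably loses its ability to form one sheet.

Neutralized PuraMatrix clumps and kills more stromal cells. Sonication restores survival, yet the product disappears from a beating heart despite holding on a tilted plate. For another peptide on liver this is only a suspicion, but an empty lobe could make us reject a good carrier.

I could therefore conclude only that this preparation failed. I'll add an arm with no neutralization, mixing peptide in sucrose equally with cells in Hanks' solution just before use. PuraMatrix works that way at 0.8–1.0% final, so I'll test around that range, staining for dead cells against saline at 10 and 60 minutes. If early assembly is responsible, the unneutralized coat should remain on the liver when the other has gone.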